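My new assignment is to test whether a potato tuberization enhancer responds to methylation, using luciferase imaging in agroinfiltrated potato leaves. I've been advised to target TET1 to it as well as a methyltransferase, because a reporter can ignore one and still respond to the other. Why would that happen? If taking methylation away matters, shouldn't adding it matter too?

The cause is unsettled, and two explanations fit. The leaf may methylate incoming DNA enough to saturate the element's activity, leaving nothing to gain. Or methylation may be partial, with a methyltransferase fusion too weak or inactive to raise it. Either way, there is methylation for TET1 to remove.

What happens is clearer. In Nicotiana benthamiana leaves, a reporter that gains no noticeable signal from a targeted methyltransferase can dim markedly under targeted demethylation. The dimming needs TET1 catalysis, and dCas9 binding alone doesn't produce it. Since this is known for one methylation-activated Arabidopsis element, I'll treat my enhancer's starting state in potato as unknown.

First I'll clone the enhancer ahead of a 35S minimal promoter and luciferase, with a guide and UBQ1-driven dCas9-TET1cd on the same construct. I need three separate versions, aimed at the middle and at each end, because the wrong guide can miss a response. My controls will be dead TET1cd, a scrambled guide, dCas9 alone, and a methylation-independent element such as LAP1. Then I'll infiltrate, spray with luciferin, and image. A targeted change that needs the active enzyme points to methylation dependence, however flat the methyltransferase patches look.

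Should the images be unclear, I'll bisulfite-sequence the reporter from scrambled-guide and methyltransferase-targeted tissue, excluding Agrobacterium plasmid DNA. Low or partial methylation that fails to rise means I need another enzyme. A high baseline, or added methylation without added light, means I should rely on demethylation or test gain of methylation in budding yeast, which has no cytosine methylation of its own.

I don't need to resolve the cause before starting. I'll order the three guides now and put active and dead TET1cd into the same first infiltration as the methyltransferase.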